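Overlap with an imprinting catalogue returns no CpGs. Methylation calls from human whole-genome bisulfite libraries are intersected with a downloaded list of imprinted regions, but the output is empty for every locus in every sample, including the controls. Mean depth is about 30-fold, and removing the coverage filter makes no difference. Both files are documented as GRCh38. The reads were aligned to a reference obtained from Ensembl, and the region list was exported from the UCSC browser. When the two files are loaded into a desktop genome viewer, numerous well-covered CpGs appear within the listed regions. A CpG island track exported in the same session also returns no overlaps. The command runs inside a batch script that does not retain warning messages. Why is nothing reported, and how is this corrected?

The chromosome names almost certainly differ. Ensembl uses 1, 2 and X, whereas UCSC uses chr1, chr2 and chrX. Intersection tools require exact matches, while genome viewers usually translate between the conventions. This also explains the empty CpG island result, and any naming warning would have been discarded by the script.

To confirm, run `cut -f1 regions.bed | sort -u` and repeat on the methylation calls. Then rename the region list with `sed 's/^chr//' regions.bed > regions.ensembl.bed`, and treat the island track likewise. No realignment is needed. Mitochondrial DNA (chrM versus MT) and scaffolds need separate mapping, but can be dropped here. Sort both files with `sort -k1,1 -k2,2n`, then test one control at a locus seen in the viewer. Germline imprinted regions should read near 50% in normal tissue.

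If the names already match or the output stays empty, run the command interactively and check for spaces instead of tabs or misplaced columns, such as the leading bin column in some UCSC exports.

Before rerunning everything, retain warnings with `2> intersect.log` and make the script stop on empty output. Also check coordinates, since BED starts are zero-based and Bismark coverage files are one-based by default. That difference would not empty the output, but it can misassign CpGs at region boundaries.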